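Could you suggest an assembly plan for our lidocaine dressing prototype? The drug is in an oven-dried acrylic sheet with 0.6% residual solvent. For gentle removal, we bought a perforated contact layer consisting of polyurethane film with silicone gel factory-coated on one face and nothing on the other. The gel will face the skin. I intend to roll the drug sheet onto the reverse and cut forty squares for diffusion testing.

Your rolling plan is appropriate. I would change it if the acrylic had to grip a surface of already cured silicone gel, since that weak joint can open during removal and leave gel behind. The remedy there is to apply uncured silicone to the dry acrylic and heat it in place. In your stack, however, the acrylic meets bare polyurethane, and the manufacturer has already anchored the gel to the other side.

1. Place the contact layer gel side down, with its protective liner still attached.
2. Make sure the upper film face is clean, then lower the tacky drug sheet onto it gradually.
3. Roll with moderate, even pressure, avoiding wrinkles and squeeze-through at the holes.
4. Rest the assembly overnight and cut your squares.
5. Peel a few spares from a test plate as a routine integrity check.

No extra coating or oven step is needed. Keep the number of perforations consistent between diffusion cells, because the open area can affect how quickly lidocaine gets through.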